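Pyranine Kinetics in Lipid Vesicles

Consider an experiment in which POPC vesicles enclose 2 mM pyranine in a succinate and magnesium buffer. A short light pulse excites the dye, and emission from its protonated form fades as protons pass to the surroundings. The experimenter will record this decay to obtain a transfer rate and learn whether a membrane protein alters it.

Pyranine trapped in such vesicles decays more slowly than free dye, with an apparent transfer rate roughly half the 9 ns⁻¹ found in water. Comparison with water can therefore suggest a protein effect where none exists. Dye remaining outside conceals the slowdown. Whether the membrane or the enclosed solution is responsible remains unsettled, but the procedure is the same. Remove external dye by gel filtration after reconstitution, and fit the initial decay with allowance for the instrument response. Judge the protein against the measured rate of identically loaded, filtered vesicles that lack it.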